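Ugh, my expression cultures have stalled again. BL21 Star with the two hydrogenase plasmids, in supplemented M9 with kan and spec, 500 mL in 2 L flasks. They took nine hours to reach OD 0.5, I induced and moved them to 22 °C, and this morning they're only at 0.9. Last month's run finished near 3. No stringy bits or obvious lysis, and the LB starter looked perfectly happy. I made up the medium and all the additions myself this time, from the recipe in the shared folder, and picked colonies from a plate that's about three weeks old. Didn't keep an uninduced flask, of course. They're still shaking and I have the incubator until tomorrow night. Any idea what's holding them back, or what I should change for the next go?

My best bet is the new medium, since growth was slow before induction and the LB starter was fine. Suspect missing or precipitated iron and trace elements, omitted magnesium, or too much nickel, which can be toxic in M9. Check your stock calculations, including hydrates, the carbon source and the antibiotics, with whoever made last month's batch. The pH should be near 7. Less likely are a long lag from going straight from LB into M9, or the old plate, since BL21 expression clones can deteriorate in storage.

Today, put 10 mL portions into small flasks and give them, separately, nothing, 2 mM MgSO4, 50 µM fresh iron plus trace elements, or 0.4% glucose. Spin down a fifth and resuspend it in a colleague's working M9 with antibiotics. Compare ODs after four to six hours at 30 °C. If a supplement helps, add it to the big flasks. If only replacement medium helps, suspect excess nickel or wrong pH. No recovery is less informative, since the cells are already induced.

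Leave the main cultures until tomorrow, and assay a small pellet before bothering to purify.

Next time, transform afresh, preculture overnight in M9, start at OD 0.05 to 0.1, add nickel at induction and keep an uninduced flask. Try old and new medium side by side first. If nickel looks responsible, compare growth and activity at 1, 5, 25 and 100 µM. With HypA and HypB co-expressed, 1 µM can be enough, but the best dose varies between enzymes and labs. If growth still drags, 0.2% casamino acids usually helps, provided you aren't labelling.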